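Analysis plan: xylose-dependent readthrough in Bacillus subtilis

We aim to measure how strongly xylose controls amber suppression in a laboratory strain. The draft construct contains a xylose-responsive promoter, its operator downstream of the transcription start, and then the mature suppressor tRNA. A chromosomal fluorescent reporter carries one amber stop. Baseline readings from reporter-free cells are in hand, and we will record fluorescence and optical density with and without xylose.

We will first establish whether the cassette yields functional tRNA. Transcribed operator left on the 5′ end can abolish suppression, and we will not assume that RNase P removes it. Otherwise, a dark culture could be misread as an unresponsive promoter.

The primary construct will therefore contain the unchanged promoter and operator, a hammerhead ribozyme, the mature tRNA, a processable trailer and a terminator. The ribozyme's 5′ arm will pair with the tRNA's first several bases, and cleavage will fall directly before nucleotide one, with no intervening scar.

We will compare fluorescence per optical density for the draft, active-ribozyme and dead-ribozyme constructs under both conditions. A constitutive suppressor will validate the reporter. Inducible signal seen only with the active ribozyme will support cleavage-dependent rescue. We will then report induced divided by uninduced signal, using a more sensitive assay if the latter matches reporter-free cells.

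Support for this design is limited and comes from E. coli, so these controls must establish it in Bacillus. Any native-leader construct will be considered exploratory, since that alternative is untested.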